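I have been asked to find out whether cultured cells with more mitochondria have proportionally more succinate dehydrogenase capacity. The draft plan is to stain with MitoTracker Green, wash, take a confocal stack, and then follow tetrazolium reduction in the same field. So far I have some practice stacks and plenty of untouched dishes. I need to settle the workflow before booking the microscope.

Whatever I use to see the mitochondria will still be there when I measure their enzyme. That matters because an ordinary MitoTracker Green loading, 200 nM for 15 minutes, can reduce the maximal rate. Could I wash harder, or rely on methoxyphenazine methosulphate to bypass the respiratory chain? Neither prevents the loss. Thiol binding might explain it, but that is unproven.

Staining separate dishes would give me only averages, and my question needs pairs. I will therefore transduce with matrix-targeted GFP for 24 hours, expecting a little over half the cells to express it. For each evenly labelled cell, I will divide thresholded mitochondrial volume by cell volume, then measure the linear optical density slope at 570 nm and subtract the succinate-free slope. Plotting one against the other addresses the question.

GFP seems to spare activity, though support is thin, so I will check 20–30 labelled, imaged cells against as many untouched ones. My practice stacks stay out of the analysis, since GFP tends to report more volume than dye.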